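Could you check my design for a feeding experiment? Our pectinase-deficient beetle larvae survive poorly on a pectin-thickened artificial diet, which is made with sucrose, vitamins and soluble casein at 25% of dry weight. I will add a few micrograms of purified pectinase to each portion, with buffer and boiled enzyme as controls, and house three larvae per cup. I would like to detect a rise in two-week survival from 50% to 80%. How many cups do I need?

Boiled enzyme can partly rescue animals that are short of accessible protein, as when larvae cannot open the cells of a leaf. Yours eat a diet that is one quarter soluble casein by dry weight, so a few more micrograms of protein should make no difference. Keep your three groups and expect boiled enzyme to behave like buffer.

Size the experiment for the full gap. At 80% power and two-sided α = 0.05, the number per group is 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)². Survival proportions of 0.5 and 0.8 give 36 larvae. Allow for shared cups by multiplying by 1 + (m−1)ρ. Three larvae per cup and an assumed correlation of 0.1 make that 1.2, so prepare 15 cups per treatment.

Assign cups at random and give each the same volume of liquid. Check that the enzyme works in the diet and gut, and that boiling inactivates it. Record deaths daily and fit a Cox model clustered by cup. Better survival with active enzyme than with the controls can then be attributed to catalysis.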